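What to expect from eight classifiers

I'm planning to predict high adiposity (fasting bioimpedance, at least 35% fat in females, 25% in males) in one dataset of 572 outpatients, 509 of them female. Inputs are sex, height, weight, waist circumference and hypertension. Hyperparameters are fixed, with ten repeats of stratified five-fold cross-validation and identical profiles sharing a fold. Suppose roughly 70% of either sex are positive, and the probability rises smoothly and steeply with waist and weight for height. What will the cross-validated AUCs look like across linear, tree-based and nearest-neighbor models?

If these AUCs proved misleading despite orderly cross-validation, the cause would have to be something shared by every fold. Memorization of identical profiles is already blocked by grouping, and fixed hyperparameters remove optimism from tuning. That leaves the label and the composition of the sample.

Bioimpedance devices generally calculate fat percentage from equations containing height, weight and sex as well as impedance. The models will therefore partly recover the device's own arithmetic, which no resampling can reveal. This could overstate accuracy against an independent measure of fat. However, the stated target is adiposity defined by bioimpedance, and the same relationship will hold in new patients measured on that device, so the AUCs remain valid for that target.

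Sex could also provide a shortcut, since the thresholds differ. That would require a substantial difference in prevalence, whereas about 70% of each sex are positive, giving sex alone an AUC near 0.5. Its useful role is to shift the boundary for waist and weight. With only 63 males, about 19 of them negative, the pooled result will mainly describe females, but it will not be inflated on that account.

The remaining signal is smooth, steep and largely along one direction of body size. A linear score that rises with waist and weight and falls with height captures it efficiently. Tree ensembles approximate the same boundary in steps, while nearest neighbors loses a little through coarse scores and distance contributed by less informative inputs.

The AUCs should therefore be high and fairly close together. As rough estimates, linear models should reach 0.90 to 0.95, with forests and boosting level or a few hundredths lower, and nearest neighbors on scaled inputs around 0.85 to 0.92. A single unpruned tree would probably trail at 0.75 to 0.85. The exact level depends on the steepness, but logistic regression should be at or near the top.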